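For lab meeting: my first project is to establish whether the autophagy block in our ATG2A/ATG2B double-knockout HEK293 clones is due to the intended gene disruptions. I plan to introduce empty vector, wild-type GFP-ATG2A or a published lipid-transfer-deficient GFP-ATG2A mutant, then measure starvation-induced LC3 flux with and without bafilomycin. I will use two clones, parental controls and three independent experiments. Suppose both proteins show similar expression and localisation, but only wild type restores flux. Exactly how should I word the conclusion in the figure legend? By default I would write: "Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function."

The claim I need to support is that the block comes from disrupting ATG2, as opposed to an off-target edit or a peculiarity of clonal selection. Restoring the missing function is the direct test. If an unrelated lesion were responsible, wild-type ATG2A should not repair it, and rescue in two clones across three experiments makes a chance result unlikely.

Could the introduction of DNA or GFP-tagged protein create apparent flux? Empty vector controls for delivery, and the mutant carries the same tag at similar expression and localisation. Could I be mistaking accumulated LC3-II for recovery? ATG2-deficient cells can accumulate lipidated LC3, but comparing samples with and without bafilomycin measures turnover, with the parental cells showing the normal response.

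Overexpression might in principle bypass some other defect. However, I am replacing a protein I deliberately removed, in cells with the expected phenotype, and an equally expressed lipid-transfer mutant fails to rescue. A bypass would require an additional lesion in both clones that happens to be suppressed by active ATG2A. That is too contrived to justify another experiment.

I am also restoring only one of the two paralogues. ATG2A and ATG2B are largely redundant, so rescue by either is expected. I cannot assign the defect to ATG2A alone or say that ATG2B would rescue, but “loss of ATG2 function” makes neither claim. Likewise, the mutant could have defects beyond lipid transfer, but my sentence does not assert a mechanism.

With those results, I see little risk of overstatement, and “showing” is earned. I would give the clone and replicate numbers in the usual legend details and keep the conclusion as drafted: “Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function.”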